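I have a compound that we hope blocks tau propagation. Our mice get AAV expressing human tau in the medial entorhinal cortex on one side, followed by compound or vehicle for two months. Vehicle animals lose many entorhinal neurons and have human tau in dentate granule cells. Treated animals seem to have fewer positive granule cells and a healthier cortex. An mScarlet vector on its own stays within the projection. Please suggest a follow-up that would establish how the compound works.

Most people would first raise the mScarlet dose, see clean granule cells again, and conclude that only tau can cross. That result would give no grounds for the conclusion, because mScarlet leaves axons intact. Your tau vector destroys them, and AAV escaping from dying terminals into granule cells is a leading explanation for the staining. A compound that merely keeps neurons alive would then look like a propagation blocker.

Begin by finding a tau dose that damages the pathway and another that spares it. Express survival as the entorhinal neuron count on the injected side divided by that on the other side, times 100. Examine terminals with a marker specific to the medial perforant pathway, as sprouting can conceal their loss in a general synaptic stain.

Next, run both doses alongside mScarlet alone and, crucially, mScarlet mixed with the damaging dose. Keep the capsid, promoter and endpoint identical, and equalize total particles across the mScarlet arms.

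Then read the granule layer. Reporter that turns up only with degeneration means the spread should be treated as nonspecific, with vector under suspicion. Tau without reporter, in a degenerating pathway and with sensitive reporter staining, counts toward protein transfer.

After that, ask whether granule cells make their own tau. Hybridize sections for transgene RNA and test isolated granule cells for vector DNA, avoiding bulk dentate tissue with its incoming axons. Finding protein but neither nucleic acid supports transfer. This check matters because support for vector release is still indirect, and cells might absorb leaked reporter.

Finally, plot positive granule cells against entorhinal survival for every treated and vehicle mouse, and check transgene expression. If counts fall as survival rises, protection alone could explain the effect, even with unchanged expression.

Until then, report fewer tau-positive cells alongside the survival data, and say that protein and vector transfer remain indistinguishable.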